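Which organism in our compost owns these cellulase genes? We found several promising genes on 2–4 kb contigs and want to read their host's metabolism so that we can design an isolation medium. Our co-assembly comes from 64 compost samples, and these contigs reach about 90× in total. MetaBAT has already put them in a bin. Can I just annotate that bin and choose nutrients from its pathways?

Best answer: Confirm the bin first, because misplaced contigs could give you the wrong host and the wrong medium. Your samples average roughly 1.4×, where coverage estimates for short contigs are noisy and coverage-based binning can suffer.

Rebin with a multinomial mixture, which accounts for counting noise. Keep contigs above 1 kb and record reads x_ij for each contig i and sample j. Start K groups from cosine-distance hierarchical clustering of the fifth of contigs with most reads. Each group has a weight π_k and sample proportions a_kj. Alternate between memberships q_ik ∝ π_k ∏_j a_kj^x_ij, calculated with logs, and updates π_k ∝ Σ_i q_ik and a_kj ∝ Σ_i q_ik x_ij, normalizing each until the fit settles. With 64 samples, select K by the lowest −2 log L + 65K log N, for likelihood L and N contigs.

Then see which group most probably holds your cellulases. This approach does not win everywhere, and strains may stay mixed, so compare old and new bins for single-copy genes and consistent taxonomy. Design your medium from the better supported genome.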